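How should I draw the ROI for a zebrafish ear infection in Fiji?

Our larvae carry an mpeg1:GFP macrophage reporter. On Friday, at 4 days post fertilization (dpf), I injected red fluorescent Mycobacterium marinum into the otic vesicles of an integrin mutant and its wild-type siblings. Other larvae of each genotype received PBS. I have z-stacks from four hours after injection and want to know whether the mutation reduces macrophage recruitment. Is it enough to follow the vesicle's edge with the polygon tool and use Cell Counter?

For 4 dpf larvae you need two regions, the vesicle and a band of tissue around it. At 3 dpf your polygon would be enough. A day later, macrophages enter less readily and accumulate around the ear, although some still get in. A strongly responding wild type and a weakly responding mutant could therefore both have nearly empty vesicles.

1. Check that your stacks include ample tissue around the ear. If they are tightly cropped, repeat with a larger field, or inject at 3 dpf and keep the simple interior count.
2. Trace the vesicle wall through the stack.
3. Use infected and PBS-injected wild types as a pilot. Make successive rings with Edit > Selection > Enlarge, and divide the cells in each ring by the area or volume sampled. Plot this density against distance from the wall.
4. Put the band's outer edge where the infected curve meets the PBS curve. Lock that width before comparing genotypes.
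5. Count interior and band cells with separate markers, marking each cell once. Keep both numbers, but make their sum the primary result.
6. For each genotype, calculate net recruitment = mean infected sum − mean PBS sum. This handles resident and wound-attracted macrophages without discarding the tissue they occupy.
7. Recalculate with somewhat smaller and larger bands to see whether your conclusion holds.
8. Film a few larvae from about one to five hours after injection to confirm that cells collect within your region.

Those last checks matter because the evidence is qualitative. The size of the undercount and the reason for poorer entry are unknown, and there is no validated width.

If you find a defect, compare total macrophage numbers and responses to leukotriene B4 before calling it specific to infection. Also amputate the tail fins of uninfected larvae of both genotypes at 3 dpf and count wound macrophages four hours later. Your claim can cover only the stimuli tested.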